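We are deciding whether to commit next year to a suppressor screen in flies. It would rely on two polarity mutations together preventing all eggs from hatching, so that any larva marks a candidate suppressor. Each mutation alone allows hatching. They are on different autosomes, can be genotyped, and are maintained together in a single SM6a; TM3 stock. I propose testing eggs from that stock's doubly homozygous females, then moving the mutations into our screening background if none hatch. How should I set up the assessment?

Your screen needs the zero to survive a rebuild, so test that before committing. Any number of eggs from the present stock would describe only females obtained from that stock. If rebuilt females hatched even a few percent of their eggs, false suppressors would swamp you.

Worm genetics gives reason for care. The mus-81; him-6 double mutant has no viable progeny when derived from nT1 stocks, perhaps through an effect of that balancer, but hatches about 15–20% of its eggs when derived from hT2 stocks. Your polarity pair need not follow suit, and the following comparison will test it.

1. Measure hatching from the existing double homozygotes. Enter any zero as a result for the SM6a; TM3 stock.
2. Backcross each mutation into the intended screening background for several generations, using carrier females and tracking the alleles molecularly.
3. Combine the mutations in heterozygotes that carry no balancer, intercross them, and genotype the daughters to find double homozygotes. Expect at most about one in sixteen. Should you need balancers for this, choose a different pair.
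4. House about ten of these females singly, alongside ten from the old stock. Give all of them males of the genotype you will use in the screen, and keep age and temperature equal. Run single-mutant females too, to show that the conditions support hatching.
5. Count each female's entire egg output and the number hatched after 48 hours at 25°C. Confirm that the females mated, and tabulate results by origin.
6. Rear every larva and test whether the adults breed.

If both origins give no hatching, you can report that the mutations together prevent it, and build the screen on the rebuilt flies. If the rebuilt females produce larvae, retain that line for studying the interaction and drop the design that counts every larva as a suppressor.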